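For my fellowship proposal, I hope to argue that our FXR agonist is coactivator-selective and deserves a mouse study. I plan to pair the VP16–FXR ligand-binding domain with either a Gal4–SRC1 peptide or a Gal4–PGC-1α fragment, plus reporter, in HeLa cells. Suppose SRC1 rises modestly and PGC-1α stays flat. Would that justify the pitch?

These readings arise when the hybrids meet inside cells, and in HeLa that depends on added RXR despite Gal4 handling DNA binding. Without it, obeticholic acid gives exactly my hoped-for pattern, yet with it PGC-1α responds too. So my plan can't establish selectivity. I'll test both coactivators with and without unfused RXR on one plate at matched total DNA, including vehicle, obeticholic acid and an empty VP16 control with RXR. If my compound gains an FXR-dependent PGC-1α signal, I'll report recruitment with RXR present and drop the claim that it recruits only SRC1.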